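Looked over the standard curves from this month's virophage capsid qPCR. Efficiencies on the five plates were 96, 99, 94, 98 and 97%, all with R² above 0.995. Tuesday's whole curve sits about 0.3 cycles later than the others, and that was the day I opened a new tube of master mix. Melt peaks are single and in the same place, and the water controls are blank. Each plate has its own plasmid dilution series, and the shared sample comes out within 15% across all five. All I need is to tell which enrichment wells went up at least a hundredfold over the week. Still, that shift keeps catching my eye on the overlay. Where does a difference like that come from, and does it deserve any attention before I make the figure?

The new master mix is the likeliest source, and it needs no attention before you make the figure. Tubes can differ slightly in enzyme activity or background fluorescence, especially between lots or when one has been thawed more often, and that moves the point where the curves cross the threshold. An automatically set threshold can do the same, as can a small pipetting difference at the top of that day's plasmid series.

A shift of 0.3 cycles corresponds to about 23% in apparent copies, whereas a hundredfold rise is about 6.7 cycles at your efficiencies. If the mix or threshold caused it, Tuesday's samples moved along with Tuesday's standards, so reading them against their own curve cancels it out. If it came from the dilution series, the error is still tiny next to the change you're looking for. Your shared sample agreeing within 15% is direct evidence that the plates are comparable, and the efficiencies, melts and blanks are all as they should be.

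So keep Tuesday's plate, convert each sample to copies using its own plate's curve, and divide the final value by the starting value for each well. Plot those fold changes on a log axis with a line at 100. Where a starting sample was below your quantification limit, use that limit as the denominator and show the result as a minimum increase. A well sitting right on the line is best described as about a hundredfold, as it would be on any plate.

For the methods, it's enough to say that each plate carried its own standards, with efficiencies of 94 to 99% and R² above 0.995.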